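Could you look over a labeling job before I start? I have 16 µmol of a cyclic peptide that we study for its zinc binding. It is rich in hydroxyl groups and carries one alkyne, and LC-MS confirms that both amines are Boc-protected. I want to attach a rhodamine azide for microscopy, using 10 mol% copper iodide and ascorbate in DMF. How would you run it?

A peptide that binds zinc may also bind copper, even with its amines protected. Yours would outnumber the catalyst tenfold, so its clustered hydroxyls and amides could trap enough to leave you with no product. Include a copper ligand from the start.

Dissolve the peptide in 2 mL of DMF with 32 µmol of azide under argon. Premix 3.2 µmol each of copper(I) iodide and 2,2′-bipyridine, then add this with 6.4 µmol of sodium ascorbate. These loadings are starting guesses.

Run LC-MS after two hours at room temperature, and warm to 60°C if conversion is slow. You want the alkyne replaced by a dye-absorbing peak with the summed mass of both partners. Once you see it, purify on C18, deprotect for two hours at room temperature in concentrated hydrochloric acid and isopropanol (1:3), and repurify.

The evidence for this advice is thin, and results differ between labs. Check it on your peptide by first running two tiny portions, with and without bipyridine.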